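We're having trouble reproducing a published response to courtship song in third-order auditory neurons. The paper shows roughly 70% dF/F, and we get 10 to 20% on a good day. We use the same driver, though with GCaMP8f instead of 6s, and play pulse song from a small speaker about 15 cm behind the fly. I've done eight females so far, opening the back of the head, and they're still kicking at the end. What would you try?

I'd check the antennae and the sound reaching them first, although the indicator could explain much of the gap. GCaMP6s accumulates signal over a pulse train, whereas 8f decays quickly, so the same firing can give a much smaller peak. Your 10 to 20% may be a healthy response.

1. The indicator is the likeliest contributor. Set up the cross with 6s now, since a side-by-side comparison is the cleanest test. Meanwhile, match the paper's train duration, image at 30 Hz or faster and average 10 to 20 trials.
2. The antennae may not be moving freely. A kicking fly can still be nearly deaf if glue or saline reaches the arista or the joint between the second and third segments. Keep both antennae dry beneath the holder, and check that they move with a gentle air puff before and after dissection.
3. The song may be too weak. Flies hear particle velocity, which falls steeply with distance from a small speaker, and the holder may shield sound from behind. Match the paper's geometry or try about 5 cm with a clear path to the aristae. Calibrate at the fly's position, ideally with a particle velocity microphone, and test roughly 0.5 to 5 mm/s. Record the pulses too, because small speakers can distort them.
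4. The analysis may differ. Large ROIs and unsubtracted background both dilute dF/F, and somata can respond much less than neurites. Match the compartment and baseline definition, and check whether 70% was the population mean or the best example.

Reanalyze your eight flies today, then run an intensity series with the speaker closer in two or three new ones. If responses climb toward the published value, sound delivery was limiting. If they plateau at a reliable 20% with free antennae, suspect the indicator.

Should 6s also fall short, match the paper's sex, age and mating status, image Johnston's organ axons in the AMMC as a hearing control, and ask the authors for their stimulus file and calibration.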